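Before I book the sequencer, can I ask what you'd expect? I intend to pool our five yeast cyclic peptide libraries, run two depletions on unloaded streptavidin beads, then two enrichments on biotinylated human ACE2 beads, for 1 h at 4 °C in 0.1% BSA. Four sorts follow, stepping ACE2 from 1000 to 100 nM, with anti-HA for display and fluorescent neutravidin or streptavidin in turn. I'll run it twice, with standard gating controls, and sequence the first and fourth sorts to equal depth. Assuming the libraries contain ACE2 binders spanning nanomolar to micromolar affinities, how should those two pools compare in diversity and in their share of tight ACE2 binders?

Each yeast cell displays many copies of one peptide, so the beads capture through multivalent contacts and keep weak binders along with strong ones. Sorting with soluble ACE2 depends more on occupancy, and anti-HA lets you correct for display level. Roughly, at 1000 nM, a 10 nM binder is 99% occupied and a 1 µM binder 50%, so both get through. At 100 nM, those figures become about 91% and 9%, which separates them well.

Could streptavidin binders take over instead? They would have to survive two depletions and then bind neutravidin too, as you alternate reagents, so I doubt they will amount to much.

I'd therefore expect the first sort to be fairly diverse, with many modest binders, and the fourth to contain far fewer sequences, dominated by a few families with a much larger share of tight binders. Equal depth makes that comparison fair, and the leading families should largely recur in both runs. Clones well below 100 nM will all be near saturation, so rank those by titration afterwards. Go ahead and book it.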